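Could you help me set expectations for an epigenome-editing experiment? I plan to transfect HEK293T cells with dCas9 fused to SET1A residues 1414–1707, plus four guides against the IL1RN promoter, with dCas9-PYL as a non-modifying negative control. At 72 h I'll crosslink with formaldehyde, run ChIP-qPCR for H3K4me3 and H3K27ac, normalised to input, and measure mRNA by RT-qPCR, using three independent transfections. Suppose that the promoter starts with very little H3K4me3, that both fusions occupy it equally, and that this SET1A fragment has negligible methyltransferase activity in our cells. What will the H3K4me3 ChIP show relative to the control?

Expect H3K4me3 to stay low, at about the same percentage of input as with dCas9-PYL. Both fusions occupy the promoter equally, so any effect of dCas9 binding on nucleosomes is shared, and neither adds appreciable methylation.

Could the tethered fragment raise the mark by recruiting the cell's own methyltransferases? It can bind WDR5 and the associated core subunits, but it takes the catalytic subunit's place in that complex, so it has no obvious way to bring in an active enzyme. It also lacks a strong activation domain that might raise H3K4me3 through transcription. Your three transfections should therefore give a ratio to control near one, within ordinary ChIP scatter.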